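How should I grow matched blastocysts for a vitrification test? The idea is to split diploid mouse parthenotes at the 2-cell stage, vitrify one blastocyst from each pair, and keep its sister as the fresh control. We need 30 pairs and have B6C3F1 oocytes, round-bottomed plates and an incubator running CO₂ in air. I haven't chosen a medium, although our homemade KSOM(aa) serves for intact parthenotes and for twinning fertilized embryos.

**Best answer:** You would be stacking two procedures that your lab has only used apart. Success with each establishes little about the pair of them, since a system can cope with either change and still falter under both. Your embryos will be both parthenogenetic and halved, so the existing records could greatly overstate their yield. Losing either sister also costs you the whole comparison.

This particular combination is known to be troublesome, albeit from a single laboratory's experience. Split parthenotes can develop very poorly in homemade KSOM(aa) that suits both intact parthenotes and fertilized halves. Nobody knows why.

Begin with SAGE 1-Step, a commercial single-step human IVF medium. Separate the blastomeres within five hours of first cleavage, and put each in 75 µL in its own round-bottomed well. Leave them for 72 hours at 37°C under 6% CO₂ in air, without oil or medium changes.

Before ordering animals for the freezing work, run about 25 split parthenotes in SAGE and 25 in a second such medium, perhaps CSC, drawing both from the same activations. Neither is an established winner. Count the pairs in which both sisters become blastocysts, and use a lower confidence bound on that fraction to budget for your 30.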